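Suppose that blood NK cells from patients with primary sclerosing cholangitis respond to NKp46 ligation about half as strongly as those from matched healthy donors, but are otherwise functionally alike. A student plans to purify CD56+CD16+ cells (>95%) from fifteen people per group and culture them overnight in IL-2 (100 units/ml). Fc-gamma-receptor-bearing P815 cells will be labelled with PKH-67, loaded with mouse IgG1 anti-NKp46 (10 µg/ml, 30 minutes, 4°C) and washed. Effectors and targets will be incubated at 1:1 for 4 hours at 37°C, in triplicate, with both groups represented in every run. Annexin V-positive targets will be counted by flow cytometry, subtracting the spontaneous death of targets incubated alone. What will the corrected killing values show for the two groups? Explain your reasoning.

This is a redirected killing assay. Fc-gamma receptors on P815 hold the antibody by its Fc portion, leaving its binding arms free to cross-link NKp46 on the NK cells. That triggers granule release, and dying targets bind annexin V. PKH-67 distinguishes them from effectors, while subtracting the targets-alone value removes spontaneous death.

Could the labelled, coated targets provoke killing regardless of antibody specificity, and so create a false group difference? IL-2-treated NK cells will kill some P815 without NKp46 ligation, and the subtraction does not remove this. However, P815 is fairly resistant to human NK cells, the membrane dye is not an activating ligand, and mouse IgG1 engages human CD16 poorly, so this background should be modest. More decisively, it could create a difference only if the groups differed in some other killing pathway, and here they are otherwise functionally alike. Shared background raises both values, bringing their ratio slightly closer to one.

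Purification gives both groups equal effector numbers, and including both in every run balances day-to-day variation. Four hours at 1:1 is unlikely to exhaust the targets, so weaker triggering should translate into fewer deaths.

Corrected killing will therefore be clearly lower in the patients, at roughly half the healthy value or a little above, reflecting their weaker NKp46 response.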